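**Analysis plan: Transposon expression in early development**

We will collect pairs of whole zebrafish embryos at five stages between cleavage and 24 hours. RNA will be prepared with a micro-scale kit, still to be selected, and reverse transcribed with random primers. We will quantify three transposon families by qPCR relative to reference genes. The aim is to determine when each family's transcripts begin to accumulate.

**Extraction.** Our targets have many genomic copies, so leftover DNA can mimic their transcripts. We will use RNeasy Plus Micro with its gDNA Eliminator column, which leaves very little. RNAqueous Micro's bundled DNase leaves contamination that even a further digest removes incompletely.

**Screening.** A negative reference-gene control is insufficient, since repeats still give signal after the column when ordinary genes do not. We will test 2 ng of each RNA without reverse transcription for elfa, loopern4 and our three families. All primers must amplify the genomic DNA control, and water will define background.

**Decisions.** Samples with no signal above water will proceed. Those with elfa amplification or strong repeat signal will be digested and retested, with a change of kit if they fail again. Whether faint traces alter expression estimates is unsettled, but given our targets we will digest those samples too.

**Digestion.** For Heat&Run, each 20 µL of RNA will receive 1 µL of HL-dsDNase and 2 µL of 10× buffer, followed by 10 minutes at 37 °C and 5 at 58 °C, without cleanup. We will report each stage's expression beside its controls lacking reverse transcriptase.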